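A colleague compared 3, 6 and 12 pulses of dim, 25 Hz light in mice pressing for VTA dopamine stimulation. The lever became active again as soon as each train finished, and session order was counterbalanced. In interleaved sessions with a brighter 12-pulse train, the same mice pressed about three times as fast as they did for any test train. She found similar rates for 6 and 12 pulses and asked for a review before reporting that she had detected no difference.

Most people would first compare press rates within animals, and here that is the right analysis.

Immediate re-arming becomes misleading when even modest trains drive mice to press as fast as they can. Unequal rewards then yield equal rates. The remedy in that case is a lockout of about 1 s after train offset, piloted locally because labs differ in the waits their animals tolerate.

These mice, however, press three times faster for brighter light on the same lever. That train lasts as long as the longest test train, so neither movement speed nor reward availability is capping the test rates. There was ample room for 12 pulses to outperform 6, and she has no reason to add a lockout or a ratio requirement.

She should go ahead with the data she has. She can square-root transform the counts, fit train length as a within-mouse factor, and report the contrast between 6 and 12 pulses with its confidence interval. Her wording stands, and the interval will show how large a difference remains plausible.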